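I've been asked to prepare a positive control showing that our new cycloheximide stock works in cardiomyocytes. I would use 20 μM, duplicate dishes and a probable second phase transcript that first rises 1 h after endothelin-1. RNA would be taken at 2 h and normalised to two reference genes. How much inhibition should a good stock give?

This compares a handicapped response with a normal one well after both begin, and slow starters can draw level. A weak T cell receptor does so overnight, matching a strong one as their activation marker approaches its plateau. My transcript could also recover, probably because cycloheximide switches on stress kinases and stops repressors being made. A perfectly good stock might show no inhibition, and I would discard it or reclassify the transcript.

Looking unaffected at 2 h doesn't make a transcript immediate early, even when the inhibitor barely changes it alone. I'll add a 1 h collection of untreated, endothelin-only, inhibitor-only and combined dishes. That is where I should expect 20–80% inhibition, and where I'll judge both the stock and the transcript's class.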